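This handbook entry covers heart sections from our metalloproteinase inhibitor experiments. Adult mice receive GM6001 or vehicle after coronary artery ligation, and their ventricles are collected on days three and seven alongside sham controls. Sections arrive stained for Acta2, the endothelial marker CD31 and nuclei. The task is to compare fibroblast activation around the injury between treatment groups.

1. Confirm the model on the sample sheet. Acta2 misleads in resected adult zebrafish hearts, where fibroblasts activate without detectably inducing it and GM6001 adds Acta2+ cells lacking a fibroblast reporter. These samples come from adult mice, whose cardiac fibroblasts do induce Acta2 after injury, so use the standard count.
2. Inspect the arterial walls. Their smooth muscle should stain strongly, which shows that the antibody worked.
3. Code the slides and sample equivalent border-zone fields at fixed imaging settings. Activation varies with distance from the infarct, so uneven sampling can imitate a drug effect.
4. Exclude Acta2+ cells in the walls of CD31-lined vessels, because mural cells would inflate the score.
5. Count the remaining nucleated Acta2+ cells and divide by the tissue area examined. This makes differently sized samples comparable.
6. Average the fields for each mouse, since the animal is the experimental unit. Compare inhibitor with vehicle on each day, using shams as the baseline, and report myofibroblast density as the measure of activation.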